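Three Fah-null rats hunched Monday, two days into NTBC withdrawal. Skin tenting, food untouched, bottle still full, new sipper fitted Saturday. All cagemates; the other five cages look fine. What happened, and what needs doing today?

The new sipper has almost certainly blocked or airlocked, leaving them without water since Saturday. A full bottle, skin tenting and one affected cage all fit, and thirsty rats stop eating. Two days is also early for NTBC withdrawal alone. Tap the tip to see whether water flows, check that they can reach it, and replace it regardless.

Call the vet now, weigh them and give warmed saline or lactated Ringer's subcutaneously, typically 20 to 30 mL/kg across two sites, repeated later today as advised. Provide gentle warmth, gel and wet mash on the floor. Check glucose if you can. Put all three back on NTBC, by mouth if they aren't drinking reliably, because fasting breaks down protein and adds to the tyrosine load on the liver.

They should look brighter within hours and regain weight by tomorrow. If they don't, or the sipper proves to work, check bilirubin, ALT and creatinine for liver or kidney injury and have the vet look for infection. Any rat that is cold, barely responsive or unable to stand needs prompt euthanasia unless the vet can treat it immediately.

Test the other five sippers today and record the incident. Postpone this cage's withdrawal until they have held their previous weights for about a week, and check for a drop at every bottle change.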